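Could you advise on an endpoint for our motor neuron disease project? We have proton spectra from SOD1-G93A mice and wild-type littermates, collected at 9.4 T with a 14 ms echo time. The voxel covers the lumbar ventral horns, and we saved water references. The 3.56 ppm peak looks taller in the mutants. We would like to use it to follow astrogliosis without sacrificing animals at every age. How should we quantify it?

Most people would integrate the peak, divide by creatine and label the result myo-inositol. In mouse lumbar grey matter, however, glycine appears to supply the dominant signal there, and cord lines are too broad for integration to separate the two. Your endpoint could end up tracking an amino acid instead of astrocytes.

Put both compounds in a basis matched to your sequence. Discard spectra with water linewidths over about 28 Hz, then fit up to 4.2 ppm to capture myo-inositol at 4.06 ppm. Check whether removing glycine worsens the residual between 3.45 and 3.65 ppm.

Keep estimates with Cramér-Rao bounds of roughly 15% or better, giving pass counts for each genotype. Myo-inositol may mostly fail, leaving its change undetermined. Compare ratios only if creatine holds steady against water.

I cannot say which compound changes in your model. Test that with phantoms and a few scans near 30 ms, where glycine outlasts myo-inositol. You will still need astrocyte staining before calling any change astrogliosis.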